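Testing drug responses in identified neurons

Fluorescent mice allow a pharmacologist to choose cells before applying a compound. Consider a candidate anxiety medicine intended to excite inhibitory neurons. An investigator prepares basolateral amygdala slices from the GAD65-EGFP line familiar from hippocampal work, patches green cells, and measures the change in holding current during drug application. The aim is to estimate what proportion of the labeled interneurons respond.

The denominator requires care, because the line's hippocampal selectivity does not extend to this nucleus. Approximately a third of fluorescent cells may be principal neurons, so a drug acting on every interneuron could seem to miss many. As this estimate is tentative, first measure the CaMKII-positive share of green cells in several animals.

Include biocytin in every recording pipette. Count sparsely spiny cells with VGAT-positive boutons as interneurons, and densely spiny, CaMKII-positive cells as principal neurons. Calculate the response rate among confirmed interneurons, then test whether adding unresolved cells alters the conclusion.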